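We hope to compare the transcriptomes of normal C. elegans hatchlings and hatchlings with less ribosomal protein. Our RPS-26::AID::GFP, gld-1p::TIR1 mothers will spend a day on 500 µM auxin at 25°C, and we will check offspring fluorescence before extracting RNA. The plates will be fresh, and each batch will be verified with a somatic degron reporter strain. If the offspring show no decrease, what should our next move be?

Spoiled auxin is everyone's first thought, but your reporter will have excluded it. Look instead at the distance between the cells that carry out the degradation and the animals you collect. An active compound only triggers machinery where a promoter has put it, and that may have no effect on a later stage, however much compound you supply.

Your promoter, gld-1p, acts mainly in the distal germline, and hatchling RPS-26 stays normal with it even after mothers are raised on 1 mM. Late oocytes might replace the protein, though the real cause is undetermined. Escalating would cost you time, and sequencing anyway could suggest that larvae ignore a shortage that they never had.

Replace the driver with sun-1p::TIR1, whose activity includes the early embryo as well as the germline. Raise homozygous mothers without auxin until L4, then give 250 µM for 24 hours. Expect about 12% less fluorescence per body area than in untreated hatchlings, and fine-tune the dose only after seeing a drop. Harvest soon after hatching, because the shortage slows growth only until protein levels recover during L1.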